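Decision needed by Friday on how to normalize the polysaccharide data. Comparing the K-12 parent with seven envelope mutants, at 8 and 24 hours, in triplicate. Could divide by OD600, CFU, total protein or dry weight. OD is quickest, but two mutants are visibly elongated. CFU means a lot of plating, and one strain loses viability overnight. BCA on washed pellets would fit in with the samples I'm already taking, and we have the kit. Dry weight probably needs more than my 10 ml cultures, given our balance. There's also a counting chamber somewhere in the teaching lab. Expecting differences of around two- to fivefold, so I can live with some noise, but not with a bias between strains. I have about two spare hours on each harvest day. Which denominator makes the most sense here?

I'd use total protein by BCA on the washed pellets. It tracks biomass largely regardless of cell shape, fits your sampling, and is easily precise enough for two- to fivefold differences. Elongation can bias OD, while CFU and chamber counts treat a long cell as equal to a short one. CFU would also inflate the result for the strain that dies overnight. Dry weight would only be worthwhile with much larger cultures, and it includes any attached polysaccharide.

Pellet 1 ml of each culture, wash once in PBS to remove medium peptides, and freeze. Resuspend in 0.5 ml of 1% SDS, heat at 95°C for 10 minutes, and assay neat and at 1:5 against BSA in the same buffer, for 30 minutes at 37°C. Leave out DTT and mercaptoethanol, which interfere. Freezing keeps harvest days short and lets you run all 48 samples together. Report µg polysaccharide per mg protein.

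Check that supernatants and washes are clear before discarding them, especially at 24 hours. Cells that keep colanic acid anchored can resist pelleting even when barely mucoid, and losing them would inflate that strain's ratio. If any are cloudy, spin at 15,000 × g for 30 minutes and recheck.

The other risk is lysis in the strain that loses viability, since protein lost from the pellet would inflate its ratio. Record OD600 anyway and keep the polysaccharide values per ml of culture. If that strain's pellet protein falls between 8 and 24 hours, base its comparison on the 8 hour samples.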